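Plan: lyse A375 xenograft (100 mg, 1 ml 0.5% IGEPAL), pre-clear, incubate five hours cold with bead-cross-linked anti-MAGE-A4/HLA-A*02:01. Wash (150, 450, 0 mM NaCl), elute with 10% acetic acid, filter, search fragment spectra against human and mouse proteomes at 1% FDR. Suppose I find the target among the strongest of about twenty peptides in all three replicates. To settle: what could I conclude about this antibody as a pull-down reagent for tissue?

The first question is whether the target could appear without specific capture. Some HLA sticks to beads and immunoglobulin, but that background would sample the thousands of peptides A375 presents, favouring the most abundant. The MAGE-A4 peptide is a small part of that repertoire, so ranking near the top of only twenty, after pre-clearing and a 450 mM salt wash, implies strong enrichment. Misassignment is also unlikely. A 1% FDR is poorly estimated on such a short list, but an intense, recurring spectrum is easily checked against synthetic peptide.

The handling could also alter what the antibody encounters. Cold 0.5% IGEPAL dissolves membranes while leaving class I complexes folded. Five hours allows weakly bound peptides to escape, but creating the result by exchange would require plenty of correctly trimmed free target in a dilute lysate, which is improbable. Cross-linking can inactivate some antibody, the washes can remove weak binders, and filters can adsorb hydrophobic peptides. Acetic acid releases adsorbed contaminants along with HLA ligands, and residual detergent can suppress ionisation. These effects could shorten the list or add background, but none would plausibly promote this particular sequence to the top.

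The remaining risk is overreading the other peptides. They may be cross-reactive HLA-A*02:01 ligands, sticky protein fragments or material from mouse stroma. Their length, anchor residues, resemblance to the target and recovery on irrelevant-antibody beads would help separate these possibilities.

The result would therefore support the conclusion that the bead-coupled antibody works as a tissue pull-down reagent, reproducibly and strongly enriching its naturally presented target from 100 mg of tumour. It would not establish exclusive specificity, quantitative recovery or equal success in tissues presenting much less antigen, and the accompanying peptides would remain candidate off-targets.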